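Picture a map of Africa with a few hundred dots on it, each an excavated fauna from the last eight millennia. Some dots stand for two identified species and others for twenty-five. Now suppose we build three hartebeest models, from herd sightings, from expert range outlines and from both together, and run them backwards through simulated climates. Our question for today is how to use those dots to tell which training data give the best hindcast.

A fossil fauna can show that an animal was present, but its silence does not prove that the animal was absent. You will therefore want to rub out the dots with only two or three species, and you will expect the models to discriminate better on what remains.

For hartebeest in Holocene Africa, they discriminate worse. Specificity falls, the true skill statistic falls, and AUC falls. Scores that focus on presences, such as sensitivity and precision, tend to go up. Through all of this, the differences among training datasets persist.

Why the opposite directions? Probably because rich sites, with or without hartebeest, lie disproportionately where the models predict suitable conditions. Rub out the poor ones and you preferentially lose correctly predicted absences, along with presences the models had missed.

So we use the filter to ask whether our comparison survives a change of test sites. Fit the three models. For each, choose the threshold that maximises sensitivity plus specificity on modern data, and project to the past time slices. Put each fossil record into every slice that its dates overlap.

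Now score all the dots. Sensitivity is the fraction of hartebeest sites called suitable. Specificity is the fraction of the other sites called unsuitable. Add them and subtract one for the true skill statistic. Precision is the fraction of sites called suitable that contain hartebeest, and AUC uses the unthresholded predictions.

Next, leaving the maps untouched, require two species per site and score again, then three, and onward. Five to ten is a reasonable first choice for the final minimum, remembering that every step costs sites. Write down the prevalence each time, because a larger share of hartebeest sites can lift precision with no improvement in the model.

Finally, plot each score against the cutoff, one line per model, starting with the unfiltered value. Expect the AUC lines to slope downward, and choose the training data whose line stays on top.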